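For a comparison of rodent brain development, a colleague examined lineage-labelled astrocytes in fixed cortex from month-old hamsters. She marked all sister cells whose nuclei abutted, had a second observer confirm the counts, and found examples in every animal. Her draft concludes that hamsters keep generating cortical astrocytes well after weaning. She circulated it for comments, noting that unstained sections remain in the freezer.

The counts may be accurate, but they do not date any division. Mouse cortex still has roughly a fifth of its labelled astrocytes paired at three weeks, with proliferation almost over, because later sisters disperse less and apparently often stay put. Whether hamsters do likewise needs checking.

She should stain the frozen sections for Ki67, alongside neonatal tissue as a positive control, and calculate the positive share of labelled astrocytes per animal. If that share is negligible, the draft should describe closely spaced sisters and drop the claim of continuing production.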